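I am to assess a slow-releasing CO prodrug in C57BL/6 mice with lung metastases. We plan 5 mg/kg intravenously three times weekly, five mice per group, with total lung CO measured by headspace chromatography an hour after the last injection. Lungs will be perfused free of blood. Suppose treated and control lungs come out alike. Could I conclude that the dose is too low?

Trapped blood would be most people's first objection, but perfusion deals with it.

What bothers me is that one number covers two sources, and I am only changing one. The steady source can drown out the other. It's like the rubber hand illusion, where a wrong-sided hand weakens the feeling of ownership but largely spares the feeling of touch, so averaging the two ratings can bury the effect.

My steady source is the lung's own CO, about 8–9 pmol/mg. With scatter of 1–2, it probably conceals a small, brief addition. I could end up rejecting a useful dose.

So no: an effective dose need not measurably raise tissue CO, and that reading shouldn't decide. I'll check tolerability in healthy mice, then pilot each dose against its CO-depleted product for three weeks, starting with six tumor-bearing mice per group and imaging weekly. I'll commit beforehand to the lowest tolerated dose that slows growth usefully, with a 95% confidence interval excluding no effect.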